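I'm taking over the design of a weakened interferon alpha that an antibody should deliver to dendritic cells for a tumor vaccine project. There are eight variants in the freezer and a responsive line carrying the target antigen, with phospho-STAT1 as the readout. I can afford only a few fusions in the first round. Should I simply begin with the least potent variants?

Weakness alone won't tell me what an antibody can restore. IL-12 makes that plain: on PD-1-positive reporters, anti-PD-1 greatly strengthens a p40 mutant that attaches poorly to cells, yet adds essentially nothing to a weakened p35 mutant that still attaches, despite its poor binding to isolated IL-12Rβ2.

Why the difference? Probably the antibody replaces lost attachment, and the p35 mutant has little to replace. It could also be that the mutation damages signaling beyond rescue. I needn't settle that, because under either explanation I'd make my final choice by measuring the gain directly.

Cell binding isn't an established guide for interferon or my anchor, so all eight stay eligible. I'll compare them with wild type by flow on intact cells with the full receptor, leaving off the antibody so it can't hide their differences. I'll also check for residual phospho-STAT1 at high doses. Poor binders that still signal get the first slots, each with a matched irrelevant-antibody partner. I'll titrate the pairs into the signaling range on my antigen-positive line and commit to a variant that targeting makes clearly more potent.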